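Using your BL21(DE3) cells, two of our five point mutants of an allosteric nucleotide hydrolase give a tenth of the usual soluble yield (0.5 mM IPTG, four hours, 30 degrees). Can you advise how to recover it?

Those two mutants are probably folding poorly and aggregating. Grow fresh transformants to an OD600 of 0.6, cool to 18 degrees, then induce overnight with 0.1 mM IPTG. Lyse cold with 300 mM NaCl and 10% glycerol, adding magnesium or a known allosteric ligand if your assay allows.

Run total, soluble and pellet fractions beside wild type. A strong pellet band indicates aggregation, so try GroEL/GroES coexpression or an MBP fusion if cooling is insufficient. A weak total band suggests degradation or, if growth is poor, toxicity. Shorten induction for degradation, and use 1% glucose in starters or a pLysS host for toxicity. If a toxic mutation lies in the allosteric pocket, it may have switched the enzyme on, so test whether also inactivating the catalytic site restores growth and yield.

You can also scale up, but check melting temperature and size exclusion before comparing kinetics, since instability or altered assembly can mimic an allosteric defect.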